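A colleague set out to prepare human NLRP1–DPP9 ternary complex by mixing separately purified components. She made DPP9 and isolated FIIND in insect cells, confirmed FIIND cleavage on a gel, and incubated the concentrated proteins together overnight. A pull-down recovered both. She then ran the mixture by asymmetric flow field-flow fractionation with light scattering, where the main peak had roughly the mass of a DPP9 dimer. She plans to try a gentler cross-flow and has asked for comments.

A trace like this arises when rapidly exchanging partners are diluted and separated, whether in a flow channel or a SEC–MALS column. FIIND binds DPP9 with a Kd of around 2–4 µM, enough for pull-downs and preparative coelution. However, the bound fraction follows F/(Kd + F), and falls to about 15% when free FIIND, F, reaches 0.5 µM.

Gentler flow cannot supply what her mixture lacks. Ternary assembly takes an additional UPA with its N-terminus in the DPP9 active site, and the UPA in cleaved FIIND remains firmly held by ZU5. The subdomains separate on her gel because SDS denatures them, so improving cleavage will not help either.

She should coexpress three constructs: DPP9, cleavable GST–FIIND (1064–1376, ideally M1184V), and UPA with SUMO attached directly to residue 1213. She should then capture through GST, cut off the tag, and remove aggregates and oligomers by gel filtration.

On SEC–MALS at 0.5–1 mg/ml, a separately fitted leading peak near 250–265 kDa would support one FIIND and one UPA per dimer. Occupancy may differ in her channel, and experience elsewhere is mixed, so she should include a preparation lacking SUMO–UPA on both instruments.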